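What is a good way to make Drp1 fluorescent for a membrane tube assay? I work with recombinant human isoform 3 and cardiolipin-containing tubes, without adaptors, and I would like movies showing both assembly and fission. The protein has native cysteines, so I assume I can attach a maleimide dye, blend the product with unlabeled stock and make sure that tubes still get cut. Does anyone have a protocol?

Your blend could pass that check with completely inactive labeled protein. The unlabeled stock would do the work, and your movies would underreport functional scaffolds. What matters most is testing the probe on its own.

Start by making several candidates. Small dyes are not automatically gentle: Alexa 488 maleimide, used in tenfold excess for an hour at room temperature, all but wipes out lipid-stimulated GTPase activity. BODIPY-FL iodoacetamide can maintain it, though basal activity rises, possibly from slow aggregation, and severing is unproven. Monomeric EGFP can go on either terminus but impairs the protein at both. Check solubility and aggregation for each. Milder or site-specific labeling is also fine if it passes the next two tests.

For the activity test, set up probe and wild type separately at 1 µM in 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂, with 1 mM GTP at 37 °C. Run each with and without 100 nm liposomes of 25:75 cardiolipin:DOPC (100 µM lipid), tracking phosphate with malachite green. Stimulation equals the liposome rate divided by the basal rate, and a value near one disqualifies the probe. Look at absolute rates too, since a ratio can hide losses in both.

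For the binding test, put only the probe on tubes, wait ten minutes, wash, and look for retained fluorescence.

Then image a successful candidate. A combination that can work is 0.5 µM C-terminal mEGFP fusion with 0.5 µM unlabeled Drp1, on 25 mol% cardiolipin tubes at 25 °C, in the same buffer with 1 mM GTP.

Finally, use the lipid channel to compare the fraction severed with an unlabeled control at equal radii. If it falls short, check the tubes, then lower the probe fraction. You need about 20 mol% cardiolipin, and fission weakens beyond a 200 nm radius and stops beyond 250 nm.

Different groups get different results, notably on GFP placement, so verify all this at your own bench.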